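How much of something a cell contains depends on past production and on loss, so it cannot tell you how much is being made now.

Yeast repairing a DNA break lay down new histones, packaging proteins that carry an acetyl mark. Yet the mark may show no rise at the break, probably because enzymes erase it quickly. A flat trace conceals active deposition.

In activated T cells, newly made mitochondrial protein can be labelled with dye. During a warm washout, the cells send some to lysosomes, where its signal disappears. Those that clear it fastest seem to have made least.

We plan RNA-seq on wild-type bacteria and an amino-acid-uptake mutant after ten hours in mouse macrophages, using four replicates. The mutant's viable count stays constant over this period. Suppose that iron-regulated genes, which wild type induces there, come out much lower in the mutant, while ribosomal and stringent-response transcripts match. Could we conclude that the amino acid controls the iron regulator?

That conclusion uses levels to vouch for ongoing synthesis, although very different rates can leave the same level.

| System | Level measured | Activity inferred |
|---|---|---|
| Yeast | Histone mark | Deposition |
| T cells | Remaining dye | Protein synthesis |
| Bacteria | Ribosomal transcripts | Capacity to express genes |

The first two understate activity, whereas the third can overstate it. Altered decay need not be responsible, since RNA-seq reports proportions and can miss an overall decline. A silent mutant would then appear to have one faulty regulon.

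We could report only reduced expression. An uptake mutant can lose the ability to induce genes generally while its ribosomal and stringent-response transcripts look normal, though this is established in just one species. Test it with an unrelated reporter, induced inside macrophages for two hours with 300 ng/mL anhydrotetracycline, at one hour and separately at ten. Include wild type, vehicle controls and viable counts. A response lost only in the still-viable mutant indicates quiescence. A preserved late response justifies investigating the regulator.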